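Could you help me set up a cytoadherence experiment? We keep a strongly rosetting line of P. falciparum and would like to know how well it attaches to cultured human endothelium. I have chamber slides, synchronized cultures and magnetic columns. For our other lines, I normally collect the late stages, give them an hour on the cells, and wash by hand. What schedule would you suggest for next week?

Skip the columns, because purified late stages of rosetting lines stick to one another instead of the monolayer. Seed endothelium on Monday. On Wednesday, add unpurified rings in heparin-free medium and leave them overnight, so they touch down before rosettes develop. On Thursday, once pigment appears, prop the slide cell side down in warm, bicarbonate-free RPMI for half an hour. Gravity clears free cells, whereas hand washing can tear off the loosely bound ones. This hasn't worked in every lab, so check it beside your short assay with known binders and nonbinders, washing everything alike.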